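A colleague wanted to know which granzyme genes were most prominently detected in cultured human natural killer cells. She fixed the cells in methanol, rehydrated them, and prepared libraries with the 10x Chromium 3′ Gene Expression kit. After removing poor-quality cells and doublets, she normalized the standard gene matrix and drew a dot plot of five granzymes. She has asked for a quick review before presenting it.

**Review**

The standard gene matrix is the right input for this figure.

Comparisons between genes need an extra check when counts come from a probe-based assay such as Flex. There, each total usually combines about three probe pairs, and one can outproduce another more than a hundredfold. In that setting I would inspect per-probe means and consider averaging only the stronger probes.

These libraries, however, were made with the 3′ kit, which captures polyadenylated RNA and reverse transcribes it. Methanol fixation does not change that chemistry. No gene-specific probe pairs contributed to the counts, so there are none to filter or average.

She should go ahead with her normalized values and existing dot plot. The legend should state that dot size shows the fraction of cells with detected expression and that color shows mean normalized expression. If the plotting function scales each gene separately, she should switch that off for this comparison. As usual, the figure describes detected RNA and should not be read as absolute transcript numbers.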